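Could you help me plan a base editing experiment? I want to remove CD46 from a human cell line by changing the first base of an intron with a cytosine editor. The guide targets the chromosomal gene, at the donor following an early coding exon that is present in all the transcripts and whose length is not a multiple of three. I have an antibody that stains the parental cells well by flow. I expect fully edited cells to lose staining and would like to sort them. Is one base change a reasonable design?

Yes, it is. A single donor change can leave a large positive population when it sits between consensus flanks in an overexpressed plasmid reporter, where many copies probably allow imperfect splicing to clear the gate. Such constructs need two hits to go dark. You are editing a chromosomal gene at its native copy number and expression, so that reporter rule does not carry over. Changing the first intron base usually cripples a natural donor, and you should proceed on that basis.

1. Check that the cytosine opposite the first intron base lies within your editor's window. Note any other editable bases nearby, and screen the guide for likely off-target sites.

2. Deliver the editor and guide with a transfection marker. Include untreated cells and cells receiving the editor with a nontargeting guide.

3. Enrich for marker-positive cells, then culture them for about a week so that existing protein can turn over or be diluted by division.

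4. Amplify and sequence the target region to measure the intended edit and any bystander changes.

5. Stain all samples together with a viability dye and your antibody. Use unstained and isotype controls to help place the negative gate, and apply the same gates throughout. Record both the negative fraction and staining intensity. Cells retaining an unedited allele may stain at an intermediate level, so the negative fraction can be lower than the edited allele fraction.

6. Sort the negative cells, expand them, and repeat the staining and sequencing to confirm that the loss is stable.

7. Run RT-PCR across the affected exon and sequence the products. A broken donor can cause exon skipping, intron retention or use of a nearby cryptic site, so check that no abundant product preserves the reading frame.

If staining is gone and the transcripts are disrupted, you have your knockout. There is no reason to engineer a second donor change in advance.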